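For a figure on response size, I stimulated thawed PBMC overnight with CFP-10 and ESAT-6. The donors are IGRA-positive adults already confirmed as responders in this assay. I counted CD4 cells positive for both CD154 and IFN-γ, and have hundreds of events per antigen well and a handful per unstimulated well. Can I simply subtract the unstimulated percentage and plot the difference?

**Best answer:** Your gate requires IFN-γ as well as CD154, and its background is tiny. Trouble can arise when CD154 alone decides who is sensitised after overnight stimulation, because noise from its high background and non-specific activation survive subtraction. You are measuring cytokine-producing cells in established responders, so go ahead and plot stimulated minus unstimulated for each donor, labelled as CD154-positive, IFN-γ-positive cells. Experience with CD154 background varies among laboratories, so it is worth checking locally, and your nearly empty control gates are what you would hope to see.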